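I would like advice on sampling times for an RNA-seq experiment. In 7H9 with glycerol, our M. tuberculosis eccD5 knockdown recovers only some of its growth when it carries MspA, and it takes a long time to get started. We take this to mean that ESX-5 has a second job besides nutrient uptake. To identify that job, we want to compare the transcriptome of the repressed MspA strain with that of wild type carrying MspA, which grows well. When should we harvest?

Sequencing now could present metal stress as a second growth function of ESX-5. The zinc and the copper in 7H9 can each inhibit an MspA-bearing knockdown while sparing MspA-bearing wild type, which confounds exactly your comparison.

First check your unrepressed cultures. A lag with MspA relative to empty vector points towards metals. Then repeat the curves in a 7H9-style base mixed from ingredients, with 0.5% glycerol and 0.01% tyloxapol, omitting copper, zinc, iron, albumin and Tween. Omitting only copper leaves inhibitory zinc. Everything will grow more slowly, so restore 40 mg/L ferric ammonium citrate if you need biomass, as iron is tolerated.

Pre-deplete for three days with 100 ng/mL anhydrotetracycline, wash, start at OD600 0.01 and redose weekly. Include unrepressed and empty-vector cultures with matched antibiotics. Because the evidence rests on one strain, also return each metal singly at its 7H9 level.

If rescue becomes complete while EccD5 stays depleted, there is no residual growth defect to explain in that medium. If a gap remains, harvest there at matched exponential-phase densities.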